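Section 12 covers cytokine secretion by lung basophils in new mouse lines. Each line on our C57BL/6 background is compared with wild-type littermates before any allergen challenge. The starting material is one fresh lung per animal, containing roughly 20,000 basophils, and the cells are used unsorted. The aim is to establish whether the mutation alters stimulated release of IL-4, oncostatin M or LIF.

1. Digest perfused, minced lung in supplemented DMEM with 1.6 mg/mL collagenase IV and 100 µg/mL DNase I (37°C, 45 minutes). Break up fragments with an 18-gauge needle at 30 minutes.
2. Filter at 70 µm, lyse red cells and dispense one million cells per well into 96-well plates in 200 µL DMEM with serum. Naive cells need no priming.
3. **Activate with 1 µg/mL anti-FcεRIα (MAR-1).** It induces all three cytokines. The same dose of anti-CD200R3 (Ba13) can induce none despite Cd200r3 expression, making a normal line appear defective.
4. Include untreated and isotype wells for each genotype, because baselines may differ. IL-4 above isotype demonstrates activation.
5. **Sample for ELISA at 3 hours.** By 24 hours, spontaneous release is higher and the LIF response has disappeared.
6. Count basophils and mast cells by flow cytometry. Other cells may contribute, so definite attribution requires basophil depletion or purification.
7. Verify the antibody choice by testing both on wild-type lung, because supporting data are sparse and findings elsewhere are inconsistent.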